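Gut enzyme assays are meant to locate where an insect digests wood. I've been reading that whole-segment homogenates can favour the wrong region, because they include enzyme in the wall that probably never contacts food. Wall and contents need separate tubes.

Calcium simulations echo this. Plotting ions by depth in a membrane lumps those gripping lipids with those floating beside them, so quite different models look alike until contacts are counted. Both methods mistake nearness for membership.

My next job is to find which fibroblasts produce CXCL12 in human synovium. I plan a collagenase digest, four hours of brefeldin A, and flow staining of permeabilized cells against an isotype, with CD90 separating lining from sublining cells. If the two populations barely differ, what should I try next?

I'd be pooling adjacent compartments as well. Surface-bound chemokine is my gut wall, and it could flatten a real difference, as depth profiles do, by making a weak producer look strong. CD34-low fibroblasts in mouse melanoma carry most of their CXCL12 externally, though I can't assume that for synovium.

Since a permeabilized stain includes captured protein despite both the secretion block and the isotype, my next run will add a matched aliquot stained cold and intact. I'll subtract its background-corrected median from the corrected total for each population, treating the answer as approximate. Then I'll sort both for qPCR. Internal protein with transcript would support production, while mostly surface signal with little transcript would suggest capture.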